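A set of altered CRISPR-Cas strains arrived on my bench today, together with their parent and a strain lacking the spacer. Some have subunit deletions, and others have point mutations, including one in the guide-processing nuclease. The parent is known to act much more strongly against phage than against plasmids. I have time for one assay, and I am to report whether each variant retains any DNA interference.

The bigger phage effect is tempting, but weak variants can plaque like undefended cells, presumably because repeated infection overruns them. My one assay will be transformation.

Expression must be induced before the cells are made competent. I will electroporate at least three independent batches per strain, giving separate aliquots about 10 ng of empty, target or escape-mutant plasmid on a compatible backbone. The target needs a functional PAM. After selecting and counting colonies per microgram, I will take log10(empty / target) within batches and subtract the no-spacer score. The parent should interfere clearly, while escape should equal empty everywhere.

A reproducible, target-specific signal above baseline noise is activity, however small. I will write "undetectable" only where the confidence interval spans zero and stays below about 0.5, an unvalidated but practical margin. Unclear strains get rerun. The nuclease mutant needs guides supplied independently of processing before I blame interference itself.

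Since little evidence shows how widely this sensitivity advantage holds, a known weakened control goes in too.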